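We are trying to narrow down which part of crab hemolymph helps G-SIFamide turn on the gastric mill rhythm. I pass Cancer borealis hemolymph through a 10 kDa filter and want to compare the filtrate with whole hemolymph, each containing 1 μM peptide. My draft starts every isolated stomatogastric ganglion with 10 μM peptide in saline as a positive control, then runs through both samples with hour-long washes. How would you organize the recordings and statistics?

A ganglion gives only one trustworthy gastric mill response to a strong G-SIFamide treatment. After 10 μM in saline or 1 μM in hemolymph, most of that response is lost for hours. Your positive control would therefore make both samples look inactive, although the peptide would keep accelerating the pyloric rhythm and the preparation would seem fine.

1. Allocate ganglia at random to whole hemolymph, filtrate, or the 10 μM control. This separation matters more than anything else. Split each fresh draw between the two sample groups, keeping both portions chilled for equally long.
2. Build a petroleum jelly well holding 300–500 μL around the desheathed ganglion. Transect the descending inputs and leave it for half an hour.
3. Record 15 minutes in plain saline and another 15 with 1 μM peptide in saline, which is safe to give first. Replace the fluid three times per change, and keep controls static too, since the well warms.
4. Run saline over the preparation for 60–90 minutes.
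5. Give the allotted sample alone for 15 minutes, then immediately with fresh 1 μM peptide for 15 more. Control ganglia get saline followed by the 10 μM dose.
6. Ignore minute one and sort four 200-second stretches into rhythmic, irregular, or nonrhythmic. Rely on inferior cardiac bursts of a second or more, with breaks in the pyloric pattern and coordinated lateral gastric, anterior median, and dorsal gastric firing. Dorsal gastric bursts alone prove little, and strict alternation is not required.
7. Calculate each ganglion's rhythmic proportion and long burst count, then compare groups, accounting for shared draws.

I do not know whether peptide in filtrate also desensitizes, and the mechanism is unknown. To find out, wash after the main recording, repeat the same treatment, and compare gastric mill responses. Keep those repeats out of your filtration comparison.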